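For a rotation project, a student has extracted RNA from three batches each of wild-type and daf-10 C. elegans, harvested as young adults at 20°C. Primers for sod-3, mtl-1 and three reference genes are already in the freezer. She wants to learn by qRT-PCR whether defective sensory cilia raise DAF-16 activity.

Halving a transcript adds one cycle, so log2 fold change is −ΔΔCt. DAF-16 raises some transcripts and lowers others, so activity can give either sign. In daf-10 young adults, mainly the lowering appears, and her freezer primers would miss it.

She should therefore add dod-24, dod-17 and C32H11.4, expect roughly two extra cycles, and average them apart from induced targets. A shared fall suggests activation even with sod-3 flat. Since other regulators could cause it, she must repeat the comparison in daf-16 and daf-12 null backgrounds. Dependence requires a smaller fall and a significant two-way ANOVA interaction on ΔCt.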